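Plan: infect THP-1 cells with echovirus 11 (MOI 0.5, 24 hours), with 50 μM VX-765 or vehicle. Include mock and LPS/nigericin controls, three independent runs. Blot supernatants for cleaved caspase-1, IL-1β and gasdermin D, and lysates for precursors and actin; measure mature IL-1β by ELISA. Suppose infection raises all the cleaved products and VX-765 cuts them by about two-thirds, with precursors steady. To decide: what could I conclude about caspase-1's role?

I'd be seeing caspase-1 processed along with two of its substrates, and all three products falling with an inhibitor. Less cleaved caspase-1 makes sense, since both its self-processing and its release through pyroptosis depend on its activity.

Could VX-765 simply be weakening the infection? At MOI 0.5 over 24 hours, reduced spread could matter. But it would probably take a substantial fall in infection to cut every product by two-thirds, and I have little reason to expect one. The drug targets aspartate-specific caspases, whereas the viral 3C protease cleaves after glutamine, and blocking pyroptosis would tend to preserve cells that make virus. Steady precursors and actin also argue against general toxicity or lost priming. A viral titre or VP1 blot would check this, but direct caspase inhibition is much the likelier explanation.

I also wonder about selectivity, because at 50 μM the drug can inhibit related caspases, notably caspase-4. However, caspase-1 is visibly activated and is the main enzyme that matures IL-1β, so another caspase is unlikely to account for the whole pattern. A knockout would firm up the attribution.

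I could conclude that echovirus 11 activates caspase-1 in THP-1 cells, and that its activity very likely drives much of the IL-1β maturation and release and the gasdermin D cleavage. The remaining third could reflect incomplete inhibition, so it doesn't establish a second pathway. These results would not identify the upstream inflammasome sensor.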